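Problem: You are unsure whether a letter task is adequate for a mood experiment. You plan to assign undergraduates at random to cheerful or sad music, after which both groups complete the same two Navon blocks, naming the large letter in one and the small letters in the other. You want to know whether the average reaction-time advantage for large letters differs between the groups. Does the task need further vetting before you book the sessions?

Each Navon bias score arises from several things added together: the person's lasting tendency, their state that day, any effect of block order, and trial noise. Any effect of the music is added on top.

This mixture causes trouble when a score is meant to describe a person over time. In young adults, blocked Navon reaction-time bias can agree well between odd and even trials, yet it correlates only about 0.4 with itself a week later. Anyone relating it to personality should therefore choose a measure by retest reliability.

Your design, however, compares the averages of randomly assigned groups. Nobody's score is treated as a trait, and nobody needs to hold the same rank next week. Randomisation balances pre-existing differences in expectation, and both groups meet the same blocks. The remaining scatter appears in the standard error, so the ordinary analysis is valid.

1. Set the sample size from the smallest group difference that would matter and the expected standard deviation of single-session scores.
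2. Fix the exclusion rules in advance, and keep instructions, timing and block arrangements identical across groups.
3. Collect a brief mood rating to check that the music had its intended effect.
4. For each participant, subtract median correct global reaction time from median correct local reaction time. Positive values indicate a global advantage.
5. Subtract the sad group's mean from the cheerful group's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s and n are each group's standard deviation and size.
6. Report the difference with a Welch t test and its 95% confidence interval.

Keep the Navon blocks and book one session per participant, with no preliminary retest study.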